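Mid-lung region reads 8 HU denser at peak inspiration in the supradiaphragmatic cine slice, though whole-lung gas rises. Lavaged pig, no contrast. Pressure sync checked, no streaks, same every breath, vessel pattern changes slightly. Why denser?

Most likely you are seeing different tissue at the two phases. The lung moves caudally during inspiration while the slice stays fixed, and near the diaphragm that movement can exceed the slice thickness, especially in the middle third after lavage. In pigs, lung at this level tends to get denser towards the hila, so denser tissue slides into your region and can mask or reverse a small density fall. Larger vessels or a patch of lavage injury can do the same. The changing vessel pattern is the clue, and 8 HU is under one percentage point of gas fraction, so a few millimetres can be enough.

The quickest test uses the data you have. Find a vessel branch point in the expiratory frame, locate it at peak inspiration in the neighbouring slices, and redraw the region around it. Mask large vessels and stay clear of the heart and diaphragm. If the matched tissue now becomes less dense, motion explains it. Also check for sideways or vertical drift, since a fixed region can pick up denser dependent lung within the same slice.

The gradient towards the hila is not always present, so check yours across three adjacent inspiratory cine slices. Multiply the cranial rise in HU/mm by the caudal movement in mm, and subtract that from your 8 HU for a rough estimate of the tissue's own change.

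If matched tissue still gets denser, the next candidate is a poorly ventilated region being compressed by inflating neighbours, or receiving displaced blood or lavage fluid. Compression should shrink the tracked region at constant tissue mass, whereas incoming fluid adds mass. Less likely is a slow region that is still emptying while the rest fills. Its density curve would lag the pressure, and it should become less dense during a long inspiratory hold.

If you have only one slice, or the landmark leaves the slab, take thin-slice whole-lung scans during five to ten second inspiratory and expiratory holds at the same pressures. Register them with elastix or ANTs and compare the same tissue. For the next cine, use the widest coverage available and centre it a few centimetres further from the diaphragm, rechecking the gradient there.

Until it is matched, report this as a fixed-plane density change. It is not evidence of derecruitment, and it is entirely compatible with a rise in whole-lung gas.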